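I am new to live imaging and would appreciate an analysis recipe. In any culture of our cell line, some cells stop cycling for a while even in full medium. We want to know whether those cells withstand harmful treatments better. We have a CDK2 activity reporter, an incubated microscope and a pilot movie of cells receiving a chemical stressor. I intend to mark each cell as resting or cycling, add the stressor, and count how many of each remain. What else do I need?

You need to know what each cell does after the addition. Depending on the stress, anywhere from a modest minority to nearly all cycling cells can withdraw into quiescence and then survive better. Your count would tell you whether starting state predicts survival, but equal counts could not exclude protection.

1. Record about five frames an hour, for 16–24 hours before treatment and roughly 48 hours after. Quantify cytoplasmic over nuclear reporter signal for the entire recording, offspring included.

2. Make the essential three-way split, treating each cell at dosing and its offspring as one lineage. Separate those with low CDK2 at dosing, those that shut it down afterward, and those that keep it active until they die or filming stops.

3. Recognize shutdown by either of two routes: daughters staying at 0.5 or less from three hours past anaphase, or a decline below 0.6 with no mitosis. Adjust these provisional values using untreated cells, and write down a rule for sisters that disagree.

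4. Log a death when a nucleus condenses without dividing, and close a lineage at its last death. For every dose, present the three Kaplan–Meier curves, the share in each class and your planned two-group result. Check whether halving cell weights at each division changes the answer, because larger families are harder to extinguish.

5. Remove the head start given to switchers, who had to stay alive to switch. Pick a time by which most have done so, classify the cells still living, and count only later deaths. A signal collapse immediately before death is not a switch.

6. Challenge p21-null cells, which do not rest spontaneously, alongside the parental line, with vehicle controls for both. Extra stress-specific death supports protection, although p21's other roles prevent proof.

This approach rests on small samples from a single nontransformed line and says nothing about eventual regrowth. Count switchers in your pilot. If there are hardly any, your two groups will do.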